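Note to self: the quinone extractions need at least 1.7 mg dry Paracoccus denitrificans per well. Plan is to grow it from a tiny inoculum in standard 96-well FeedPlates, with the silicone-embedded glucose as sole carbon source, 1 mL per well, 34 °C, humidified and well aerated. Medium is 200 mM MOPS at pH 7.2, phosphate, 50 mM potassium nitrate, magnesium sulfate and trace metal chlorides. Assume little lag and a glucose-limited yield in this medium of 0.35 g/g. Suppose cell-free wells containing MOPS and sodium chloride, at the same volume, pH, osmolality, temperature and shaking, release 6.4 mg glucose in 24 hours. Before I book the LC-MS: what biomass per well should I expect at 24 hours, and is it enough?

If the cultures receive and consume 6.4 mg of glucose, a yield of 0.35 gives 2.24 mg dry biomass per well. Reaching 1.7 mg takes about 4.9 mg of glucose, so you can afford a shortfall of roughly 24 percent.

The first question is whether the cell-free release figure transfers. Release from silicone depends on water entering the matrix, and you have matched osmolality, pH, temperature, volume and shaking. An ammonium medium would give me pause, because uncharged ammonia can enter silicone and might alter release. Your nitrogen is nitrate, which should stay outside much as chloride does, so I see no good reason to discount the calibration.

Nitrogen supply also looks comfortable. Each well contains 0.70 mg, while 2.24 mg of cells at about 12 percent nitrogen needs 0.27 mg. Reducing nitrate costs electrons, but your yield already applies to this medium, and good aeration should keep denitrification losses small.

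Assimilating that nitrate consumes around 20 micromoles of protons. Against 200 micromoles of MOPS near its pKa, that should raise the pH by only about 0.2. Oxygen demand at this feed rate is modest, and humidification should limit evaporation.

That leaves the tiny inoculum. Glucose will accumulate early, but it remains available, so the final mass is unaffected provided the cells catch up. Starting from even one microgram requires about eleven doublings, which fits within a day at a doubling time of two hours or less. That is plausible with little lag, although a much smaller inoculum would make the timing tight.

I would expect about 2.2 mg dry biomass per well at 24 hours, roughly 30 percent above your requirement, and I would book the LC-MS. As the single check, weigh washed, dried pellets pooled from a few spare wells on the first run, which captures both incomplete growth and harvesting losses. This is a forecast resting on your assumed yield and on the cells catching up with the feed, but I am fairly confident that one well will be enough.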